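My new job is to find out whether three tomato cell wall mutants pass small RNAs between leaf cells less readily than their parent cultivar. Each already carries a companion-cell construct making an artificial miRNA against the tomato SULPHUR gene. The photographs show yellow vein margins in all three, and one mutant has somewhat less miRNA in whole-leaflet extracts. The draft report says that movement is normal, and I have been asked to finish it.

I cannot call movement normal yet. RNA made in companion cells can enter the phloem, largely through primary plasmodesmata, and unload in young leaflets. Veins could therefore turn yellow even with defective secondary plasmodesmata, the channels that form across existing walls.

I need bleaching to depend on those channels. An epidermal source should do it, because the epidermis has little chlorophyll and joins the mesophyll through secondary plasmodesmata. Arabidopsis ATML1 is the model, but I cannot assume it transfers to tomato, so I will first verify that my promoter stays epidermal.

Then I will cross one bleached, fertile, single-locus line into all three mutants and compare chlorotic area over total leaf area with the reporter parent. I am looking for partial regreening, ideally with the target still repressed in isolated epidermis.

The mutant with less miRNA stays in. Low abundance and poor movement can occur together, so I will measure its mesophyll/epidermis miRNA ratio. Reduced production alone should leave that near the parent's value, whereas a lower ratio would point to movement.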